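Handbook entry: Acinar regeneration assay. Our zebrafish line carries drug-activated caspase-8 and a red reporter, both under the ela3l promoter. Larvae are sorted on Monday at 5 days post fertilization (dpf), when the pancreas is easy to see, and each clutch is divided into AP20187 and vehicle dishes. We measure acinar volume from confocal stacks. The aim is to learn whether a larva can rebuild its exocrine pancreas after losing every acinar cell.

The usual practice is to dose on sorting day, but the tissue is still dividing rapidly then, however bright it looks. Roughly a twentieth remains and soon regrows, probably because immature cells activate the transgene after washout.

1. Hold larvae until 7 dpf, because developmental proliferation falls around then. If rearing conditions change, find the fall again with 48-hour EdU labeling of untreated siblings.
2. Give 5 µM AP20187 until 9 dpf, which should remove virtually all acinar cells.
3. Collect on days 0, 2, 4, 6 and 8 after washout, each after 48 hours of EdU, to capture both the pause and the regrowth.
4. Score treated volume divided by age-matched control volume on days 2–4, since clearance outlasts treatment.
5. Count reporter-labeled nuclei and run ela3l and trypsin qPCR, because debris can mimic survivors.
6. Start later if EdU-positive acinar cells are common through day 4. Extra drug cannot kill cells lacking transgene expression.
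7. Stain for carboxypeptidase A, because a few ela3l-negative cells persist in the pancreatic head. They are the likely, though unproven, source of recovery.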